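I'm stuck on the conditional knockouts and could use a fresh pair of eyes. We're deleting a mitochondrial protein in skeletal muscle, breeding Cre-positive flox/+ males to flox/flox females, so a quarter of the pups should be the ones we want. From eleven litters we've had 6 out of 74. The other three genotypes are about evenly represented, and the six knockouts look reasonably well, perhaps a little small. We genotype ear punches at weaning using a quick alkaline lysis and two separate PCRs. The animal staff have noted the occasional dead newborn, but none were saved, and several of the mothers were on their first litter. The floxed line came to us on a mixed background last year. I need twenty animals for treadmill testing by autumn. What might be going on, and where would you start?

My best bet is that most knockouts die around birth. Six against an expected 18 or 19 is very unlikely to be chance, and weak respiratory or suckling muscles would fit. First-time mothers lose pups, but shouldn't select one genotype unless it's already frail. Check whether your Cre also hits heart, as MCK-Cre does.

Mistyping is less likely, since missed Cre bands would inflate the Cre-negative flox/flox class. Still, rerun those samples with an internal control, as it only takes a day.

I'd start by counting pups daily from birth, checking milk spots and genotyping every carcass. Then genotype three or four litters at E18.5. About a quarter knockouts points to postnatal loss, while a shortage sends you earlier. Also measure the protein in a survivor's muscle, because survivors may have incomplete deletion or protective background alleles, either of which could bias your treadmill results.

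At this rate, twenty knockouts means about 250 pups, so add breeders now, using proven mothers and keeping littermate controls. Allow three to four months from mating to testing, and give small pups wet mash and later weaning. If early death is confirmed, tamoxifen-inducible HSA-MerCreMer is the cleaner route, though importing it and breeding two generations could overrun autumn.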